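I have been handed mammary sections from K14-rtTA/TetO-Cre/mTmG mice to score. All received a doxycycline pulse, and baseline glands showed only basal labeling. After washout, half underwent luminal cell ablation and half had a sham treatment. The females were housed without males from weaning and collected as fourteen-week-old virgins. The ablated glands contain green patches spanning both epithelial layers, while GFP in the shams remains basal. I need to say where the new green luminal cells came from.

With this driver I would worry if the chase included pregnancy, when luminal cells can turn green without doxycycline. I would then need never-induced mothers at the same stage before inferring ancestry. These females were never pregnant, so that source of label does not apply, and the shams show that labeling otherwise stayed basal. I will count the GFP-positive fraction of luminal cells in each mouse and compare ablated with sham animals as usual. The straightforward reading is appropriate: basal cells supplied luminal cells after ablation.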